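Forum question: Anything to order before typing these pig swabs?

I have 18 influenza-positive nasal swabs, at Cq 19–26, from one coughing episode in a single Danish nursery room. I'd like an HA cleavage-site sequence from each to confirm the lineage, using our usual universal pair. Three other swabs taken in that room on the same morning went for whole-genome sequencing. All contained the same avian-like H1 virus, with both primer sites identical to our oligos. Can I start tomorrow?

Best answer: Yes, go ahead with the pair you have.

The time to worry is when universal HA primers established mainly on bird viruses meet swine lineages whose binding sites have diverged. Most swabs can then fail despite low Cq values, and the remedy is to mix short-amplicon pairs, one designed for each circulating lineage.

Your genomes settle that question. The virus in that room, on that morning, matches both primers, so redesigning them would not improve their fit. Your Cq values also suggest ample template.

Run your normal one-step RT-PCR with an extraction blank and a no-template control. Leftover RNA from one of the sequenced swabs would make a good positive control. Purify bands of the expected size, sequence both strands, and compare the reads with lineage references and your three genomes. Report the lineage only, because this fragment is too short for fine clade assignment. For a later outbreak or another farm, look at the primer sites afresh.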